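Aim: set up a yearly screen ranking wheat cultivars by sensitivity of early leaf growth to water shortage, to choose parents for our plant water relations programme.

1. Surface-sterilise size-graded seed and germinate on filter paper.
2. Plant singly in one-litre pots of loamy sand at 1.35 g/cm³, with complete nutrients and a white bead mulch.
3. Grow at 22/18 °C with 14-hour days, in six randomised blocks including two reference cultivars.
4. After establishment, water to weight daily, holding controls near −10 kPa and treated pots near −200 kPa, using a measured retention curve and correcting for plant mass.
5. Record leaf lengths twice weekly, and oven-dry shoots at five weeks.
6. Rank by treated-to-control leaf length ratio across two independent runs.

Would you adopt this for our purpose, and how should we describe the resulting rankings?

Leaf length records how much the growing cells have divided and expanded, so let's ask what changes around the roots when we withhold water. Water becomes harder to extract, but suction also pulls soil particles together and makes the soil stronger. Wheat roots meeting resistance can slow leaf growth even when the shoot has enough water. If our cultivars were identical in their water relations but differed in their response to hard soil, we could still get a convincing ranking in both runs.

How much does that matter here? Loamy sand at 1.35 g/cm³ is fairly loose, which reduces the risk, but equal packing does not give equal strength at −10 and −200 kPa. Neither pot weights nor reference cultivars separate the two effects, and the distinction matters when choosing parents for water relations.

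The balance also tells us only the total water in each pot. In this coarse soil, a small daily addition will tend to wet the top while deeper layers stay dry. We should therefore read −200 kPa as a nominal value, with root placement influencing what each plant experiences.

Other worries carry less weight. Controls should be adequately aerated at this texture and suction. Complete nutrients make deficiency unlikely, although drying slows their delivery. Graded seed and the ratio to controls account for much of the difference in starting size, while the mulch and plant mass correction keep the weighing meaningful.

I would adopt the screen with two precautions. First, we describe the rankings as sensitivity of early leaf growth to soil drying under this watering regime, including any accompanying hardening. Second, before choosing parents for water relations specifically, we measure penetration resistance at both moisture levels and, if it differs appreciably, test the shortlist in moist, aerated soil packed to comparable strength. I am fairly confident the screen will be useful, but unsure how much of the ranking will reflect water supply alone.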